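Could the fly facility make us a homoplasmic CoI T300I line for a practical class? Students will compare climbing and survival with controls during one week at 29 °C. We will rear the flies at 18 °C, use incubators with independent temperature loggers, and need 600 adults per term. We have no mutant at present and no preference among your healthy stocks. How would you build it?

Teaching incubators often raise doubts about temperature, but your loggers will show whether the flies get the intended heat.

What concerns us is treating the starting stock as interchangeable. Normal individuals carry variants that make no visible difference until a new mutation interacts with them. A known defect can thus vanish when its mutation is reproduced in an equally healthy lineage.

In this job, the founding mother provides every such variant in the mtDNA. If we picked her for convenience, your students would probably watch both groups climb and survive alike, and conclude that the mutation has no effect.

T300I kills adults within five days at 29 °C when the mitochondrial CoIII gene encodes leucine at position 109. Proline, found in most surveyed stocks including w1118, rescues it. We will therefore compare our cultures' complete mitochondrial coding regions with the original mutant's and choose the nearest match that is homoplasmic for leucine. We will test the germline drivers too, as one was the original donor. If a driver qualifies, its females will be crossed to males carrying the mitochondria-targeted restriction enzyme, and every later cross will preserve that maternal line. You will receive mutants verified at both sites and donor controls, backcrossed to one nuclear background, after we have piloted the five-day lethality.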